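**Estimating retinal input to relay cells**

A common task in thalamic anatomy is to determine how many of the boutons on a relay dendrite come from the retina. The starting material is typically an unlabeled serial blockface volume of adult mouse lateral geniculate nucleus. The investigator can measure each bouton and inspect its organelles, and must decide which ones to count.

Interneuron dendritic terminals in this material overlap retinal boutons in volume, and a portion share their pale mitochondria. Size and pallor are thus insufficient evidence of retinal origin. The interneuron terminals can be recognized, however, because they receive synapses in addition to making them.

Select candidates by pallor, then examine each through successive sections. Record how many receive a synapse in your own tissue, as results are not uniform across laboratories. Exclude those boutons, set aside incomplete ones with no visible input as unresolved, and record the balance as putatively retinal.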